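# Keep the first friction sweep of a cheese spread separate

When measuring Stribeck curves of processed cheese spreads, it is natural to discard the first speed sweep as running-in, or to average all sweeps. But the curve changes after one sweep, by an amount that depends on formulation. In model spreads of rennet casein and 6–20% palm fat, on three PDMS pins at 7 N total load, the boundary friction peak is lower and narrower in the second and third sweeps. Differences among half-fat spreads with different ratios of corn dextrin to lactose shrink too.

Full-fat, water-replaced and lactose-containing spreads all drift this way, and their first sweep has a local dip at 0.3–0.5 mm/s. Using corn dextrin as the sole fat replacer, at 6–14 g/100 g, removes the dip and nearly stops the narrowing, and friction changes less between sweeps as dextrin rises. Lower fat or dry matter level does not explain this. Nor does dose alone, since a spread with 7.5% dextrin and 2.5% lactose still dips.

Sliding may coalesce fat droplets into a lubricating film, and dextrin may stabilise them against this. Neither explanation is proven, and breakdown of the casein gel could also produce the drift. Don't treat matching sweeps as proof of emulsion stability, or call drift emulsion breakdown without evidence such as microscopy of the sheared sample.

A workable protocol is to record three sweeps on each fresh 1 g aliquot and average each sweep number separately across aliquots. Later sweeps remain informative, as peak friction tracks the interaction factor from oscillatory rheology in all three.

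The choice of sweep matters least at the highest dextrin level and at 2–200 mm/s, the range proposed for eating, where formulations also differ less. It isn't established that the first sweep predicts mouthfeel better. Don't assume the same pattern with natural cheese, milk fat, saliva, other surfaces or loads, or other emulsions. Mayonnaise reportedly does not dip until the second or third sweep. Pooling is fine when sweeps agree within replicate scatter, and later sweeps are appropriate when sheared material is your subject.

To check for running-in, clean the surfaces after three sweeps and run a fresh aliquot on the same pins. If the high first peak does not return, condition the pins and retest.

Unless the drift is only the pins running in, use the mean first sweep of fresh aliquots on clean surfaces to represent the intact spread, and report later sweeps separately.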